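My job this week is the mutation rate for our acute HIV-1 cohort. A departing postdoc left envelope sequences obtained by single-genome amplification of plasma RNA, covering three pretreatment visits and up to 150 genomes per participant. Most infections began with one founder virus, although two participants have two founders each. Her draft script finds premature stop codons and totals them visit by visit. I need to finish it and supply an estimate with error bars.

What should one row of the output represent? It needs to be a mutation event. Stops do not always end a lineage in vivo, so the present totals could include inherited copies and exaggerate the rate. Removing duplicates within visits would still recount anything that survived until the next visit.

The script needs an APOBEC3 screen up front, although I expect much less editing in plasma than in cellular DNA. Any affected target sites go into a separate calculation, where repeats stay separate unless descent is supported.

Everything else gets grouped by participant, founder, position and substitution, deliberately leaving out the date. The number of groups is N. All genomes, however alike, contribute their possible stop-creating substitutions to T. Then I report 3N/T with exact binomial limits.

Might I be merging real recurrences? Taking 400 possible stops, 150 genomes and a rate of 0.00003, I expect 400 × 11,175 pairs × (0.00001)², or about 0.0004 accidental matches. I can accept that. I will also print the repeated stops and the ungrouped estimate, and mention that laboratory reverse transcription errors remain in both figures.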